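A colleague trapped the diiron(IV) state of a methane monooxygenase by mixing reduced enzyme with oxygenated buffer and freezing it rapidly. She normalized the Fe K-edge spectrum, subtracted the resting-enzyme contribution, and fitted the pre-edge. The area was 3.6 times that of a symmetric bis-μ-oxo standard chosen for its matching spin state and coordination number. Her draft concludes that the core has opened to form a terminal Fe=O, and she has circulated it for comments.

The area establishes only a strongly noncentrosymmetric iron. Uneven bridges also promote 3d–4p mixing, and limited calculations suggest they can roughly quadruple a closed core's area, even at matched spin and coordination. She should measure Fe–Fe by EXAFS, expecting about 2.8–3.0 Å if closed and at least 3.2 Å if open, and check those ranges with her own models. She also needs Mössbauer data. One narrow doublet argues against a distorted closed core, whereas two settle nothing. A long distance with similar irons would support her conclusion. Calculated areas cannot replace either measurement.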